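Can a level hold steady while the traffic through it changes? Yeast prion aggregates keep capturing soluble protein after protein synthesis is stopped, so with stable variants the soluble pool shrinks. A mutant that frees protein from the aggregates may merely cancel this loss, and its flat signal looks like no effect. Any pool records only the difference between its gains and losses.

Consider a worked case.

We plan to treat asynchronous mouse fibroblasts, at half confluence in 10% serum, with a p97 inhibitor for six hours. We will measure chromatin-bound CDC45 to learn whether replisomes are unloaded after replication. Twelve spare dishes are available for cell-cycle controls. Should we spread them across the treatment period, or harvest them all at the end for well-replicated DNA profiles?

The second option judges movement from occupancy. When entry and exit change equally, occupancy stays put, however precisely it is measured. S phase corresponds to the soluble pool, entry from G1 to release, and departure into G2 to capture. If both flows dwindle, the profile will look healthy, and CDC45 on stalled forks will be counted as failed unloading. Unlike the yeast assay, this one has no declining control to expose the change, so we must mark some cells and watch them travel.

In human lines, six hours of p97 inhibition appears to stall every phase together, leaving a normal profile. That is grounds for suspicion in mouse cells, so choose the time course. Before dosing, label with 10 µM EdU for 25 minutes and harvest a starting sample. Wash, add drug or vehicle, and sample at three hours, six hours and when controls finish S phase. Labelled control cells should approach 4N. If treated ones lag, the extra CDC45 cannot be assigned to unloading alone.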